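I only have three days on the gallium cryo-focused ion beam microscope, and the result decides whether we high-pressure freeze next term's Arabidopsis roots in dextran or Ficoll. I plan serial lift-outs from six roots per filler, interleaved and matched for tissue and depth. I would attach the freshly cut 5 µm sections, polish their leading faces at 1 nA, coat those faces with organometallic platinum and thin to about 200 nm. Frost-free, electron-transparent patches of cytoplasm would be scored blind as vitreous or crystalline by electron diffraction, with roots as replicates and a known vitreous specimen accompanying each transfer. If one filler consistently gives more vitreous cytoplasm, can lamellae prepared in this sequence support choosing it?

What you need is for the ice in the finished lamella to be the ice the freezer made, so let's see where preparation could change it. Warming could crystallise a good sample. Your vitreous companion would reveal that during transfer, interleaving spreads any drift across both fillers, and scoring frost-free patches keeps surface ice from being counted as bad freezing.

The companion can't reveal the opposite error, though, which is the beam making crystalline ice look vitreous. That makes me pause over polishing at 1 nA before there is any platinum on the face. Gallium can disorder ice, but its direct damage reaches tens of nanometres, and that face becomes the front edge of a lamella extending micrometres behind it. Nearly all the cytoplasm you score is well out of reach. Heating could travel further, but 1 nA at a typical 30 kV is only 30 µW. With a conductivity around 1 W per metre per kelvin and a path a few micrometres across, I'd expect a rise of order ten kelvin in an attached section, against a margin of roughly forty at normal stage temperatures.

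Final thinning does touch the area you score. Still, even allowing 50 nm of damage on each side leaves about 100 nm of interior, and crystals there should still diffract. The platinum is also in place by then, when you need it to protect the edge.

That leaves whether the patches represent the fillers fairly. Freezing varies with tissue, depth and root, but you've matched the first two and replicated on the third, with blind scoring. Twelve roots in three days is tight, and six per filler could miss a small advantage, but neither undermines a consistent difference if you see one.

So yes, that result would support choosing the filler. I'd run the sequence as planned.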